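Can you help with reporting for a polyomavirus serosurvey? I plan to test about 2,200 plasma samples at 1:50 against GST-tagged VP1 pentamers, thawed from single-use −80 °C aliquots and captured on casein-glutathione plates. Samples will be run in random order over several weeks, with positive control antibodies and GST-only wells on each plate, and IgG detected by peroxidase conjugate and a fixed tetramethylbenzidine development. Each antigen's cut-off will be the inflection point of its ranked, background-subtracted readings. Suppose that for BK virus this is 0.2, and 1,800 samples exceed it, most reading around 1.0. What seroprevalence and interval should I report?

I'll follow the antibody from plasma to the final count. At 1:50, BK-specific IgG binds the captured VP1, survives washing and is converted into colour by the conjugate. Antibody against GST or casein also gives colour, but the GST-only subtraction accounts for that. Single-use antigen aliquots limit deterioration over the weeks, and saturation of strong samples would lose information about titre without changing their positive status.

Could the day of testing change the count? With fixed development, temperature and reagent differences will alter the signal, perhaps by 10–20% as a rough estimate. A typical positive at 1.0 would need to fall by 80% to cross 0.2. Realistic drift only affects samples around 0.16–0.25, and I would need a net 22 to cross to move prevalence by one percentage point. With most positives far above that region, crossings in both directions and randomized order, I expect little net effect. The plate controls would expose a failed run.

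I also wonder whether some bound IgG was raised against the related JC virus. Cross-reaction could account for a few weak positives, but VP1 responses are largely type-specific, so it is unlikely to explain a large population reading near 1.0.

That leaves me with 1,800 out of 2,200, or 81.8%, and a binomial standard error of about 0.82 percentage points. I would report BK virus VP1 IgG seroprevalence as 81.8% (95% confidence interval 80.2–83.4%), using the exact denominator once known. I would state the 1:50 dilution and the 0.2 cut-off with its derivation, and note that the interval describes sampling uncertainty under that definition of seropositivity.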